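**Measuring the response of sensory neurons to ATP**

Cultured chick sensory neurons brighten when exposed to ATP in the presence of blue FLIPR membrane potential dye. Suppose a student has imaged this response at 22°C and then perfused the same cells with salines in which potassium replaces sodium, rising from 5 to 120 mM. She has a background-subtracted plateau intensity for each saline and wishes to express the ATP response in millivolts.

The potassium series supplies the scale, provided K⁺ dominates the potential. With F0 as baseline intensity, plot ln(F/F0) against ln(K/5) for concentrations above 10 mM. Fit a line with an intercept, since cells depart from Nernst behaviour near rest. If the plot is straight, its slope estimates |z|, the magnitude of the dye's apparent charge, and the ATP response is

ΔV = (25.4 mV/|z|) × ln(F/F0).

This can come within about 10% of voltage clamp, but first compare |z| with the expected 0.6–0.7.

A magnitude of 1 or more suggests underestimated responses. This can happen when step voltages come from the Goldman-Hodgkin-Katz equation with borrowed permeabilities, because overstated Na⁺ and Cl⁻ terms shrink the calculated span.

A magnitude well below 0.6 may mean that the neurons depolarise less than Nernst predicts, inflating responses twofold or more. Such a calibration must be verified electrically before use.

The benchmark rests on limited evidence from other cells. Perforated-patch voltage clamp during imaging is the best test of whether it suits these neurons.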